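A pool can grow because more flows in or because less flows out. Consider bacteria inside macrophages, counted while an antibiotic sterilises the surrounding medium. A strain that stays put can give higher counts than one that often exits alive, without being any better at resisting the macrophage.

Likewise, when protein synthesis is halted in yeast, prion aggregates go on absorbing soluble protein. A mutant that liberates extra protein may only offset this drain, and seem to do nothing. Neither measurement makes sense until the outflow is known.

**A worked example**

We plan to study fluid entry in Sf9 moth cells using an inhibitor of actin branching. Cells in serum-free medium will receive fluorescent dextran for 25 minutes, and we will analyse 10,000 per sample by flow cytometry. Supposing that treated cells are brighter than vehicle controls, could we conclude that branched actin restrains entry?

This reads a larger stock as a faster inflow, although better retention produces the same result. Dextran kept by treated cells would resemble the bacteria that stay put, while its release is a drain like the aggregates. If the inhibitor slows release enough, reduced entry could even be reported as stimulation.

That remains a possibility to check in Sf9 cells. In fly S2R+ cells, some 40% of a dextran load escapes within 5 minutes, and Latrunculin A impedes both escape and entry. Longer pulses thereby disguise a 1-minute defect exceeding 50%.

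Neither a rise nor a null at 25 minutes settles the question. Measure entry with 1–2 mg/mL dextran for 1 minute, confirming linearity. Then measure efflux from cells loaded untreated for 2 hours, sampling frequently during the first 5 minutes in inhibitor or vehicle.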